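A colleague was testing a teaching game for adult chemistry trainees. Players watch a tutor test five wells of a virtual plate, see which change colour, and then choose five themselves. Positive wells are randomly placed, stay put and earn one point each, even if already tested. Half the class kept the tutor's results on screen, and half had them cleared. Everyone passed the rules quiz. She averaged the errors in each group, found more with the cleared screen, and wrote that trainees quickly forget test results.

That conclusion needs another check. Clearing a demonstration can lead a minority of adults to repeat it exactly, negative wells included, even after passing a quiz. They have retained every position, yet they raise the group's mean error just as forgetting would.

She should return to the individual records. Leaving out rounds where all the tutor's wells were positive, she should mark each round in which the trainee chose the same five. Leaving out rounds with no positives, she should mark those in which the trainee avoided all five. Anyone showing a pattern on at least half the eligible rounds counts as a habitual copier or avoider. She should compare their shares between groups and try nearby cutoffs.

Next, she should calculate expected points lost as (1−p)M + pF, where M counts positives skipped, F counts negatives repeated, and p is the chance that an untested well is positive. If the group gap largely disappears without the copiers, it points to them. Both versions belong in her report, as description only, since clearing the screen affects who copies.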